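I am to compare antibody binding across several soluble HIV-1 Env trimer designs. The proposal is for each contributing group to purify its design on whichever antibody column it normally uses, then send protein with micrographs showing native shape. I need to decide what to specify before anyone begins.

Each sample will consist of whichever molecules its column recovers from a mixed population. That choice of column can move binding at distant epitopes while the micrographs still look native, so my ranking could partly reflect purification.

If anyone must switch columns, I'll first want one harvest split between the two and otherwise treated identically. I'll titrate our panel and both column antibodies on equally tag-captured material in replicate, allowing for shifts either way. My specification will be one column antibody, one elution and one sizing procedure for every design.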